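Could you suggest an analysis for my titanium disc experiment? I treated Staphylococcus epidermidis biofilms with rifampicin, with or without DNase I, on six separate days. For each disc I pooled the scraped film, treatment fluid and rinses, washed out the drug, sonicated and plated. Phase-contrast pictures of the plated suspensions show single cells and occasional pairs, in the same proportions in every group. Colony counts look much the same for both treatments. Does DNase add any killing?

Compare the counts directly, paired by day. For each day, subtract the mean log10 CFU with rifampicin alone from the mean with rifampicin plus DNase. Average the six differences and calculate the 95% confidence interval as mean ± 2.57 × SD/√6, where SD is the standard deviation of those differences.

This comparison can mislead when an enzyme leaves smaller clumps in the plated sample. A clump makes only one colony, so splitting it raises the count and can conceal extra deaths. Your pictures, however, show equally well dispersed suspensions, so a colony represents about the same number of living cells in both groups. You also collected the fluid and rinses, which accounts for detached cells. You need no further digestion or correction.

If the interval includes zero, report that DNase produced no detectable extra killing under these conditions. Give the limits too, because they show how much benefit remains plausible. A lower limit of −0.3, for instance, would still allow a halving of survivors.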